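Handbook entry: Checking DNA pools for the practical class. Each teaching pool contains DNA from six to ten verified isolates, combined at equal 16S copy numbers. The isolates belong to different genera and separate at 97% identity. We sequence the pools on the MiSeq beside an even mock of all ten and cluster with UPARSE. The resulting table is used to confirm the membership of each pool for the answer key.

Equal copy numbers mean that every intended member is abundant, just as in the mock. A cutoff fitted to a mock over-filters when samples contain real rare taxa, as soil and faeces do. These pools have no intended rare members, so calibrate on the mock as usual.

1. Exclude PhiX and other non-16S reads before clustering and chimera checking, so they cannot form OTUs.
2. Delete OTUs with fewer than three reads overall, because intended members will have far more.
3. Raise the per-sample percentage cutoff until the mock retains ten OTUs. This places it above the run's background.
4. Check those ten against the isolate references, since a correct total could conceal a missing member and a contaminant.
5. Apply the same cutoff to every pool at equal depth. Members of smaller pools have larger shares and should pass easily.
6. Compare each membership list with its pipetting sheet and repeat any mismatch. Do not score trace reads as members, because reads can leak between libraries.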